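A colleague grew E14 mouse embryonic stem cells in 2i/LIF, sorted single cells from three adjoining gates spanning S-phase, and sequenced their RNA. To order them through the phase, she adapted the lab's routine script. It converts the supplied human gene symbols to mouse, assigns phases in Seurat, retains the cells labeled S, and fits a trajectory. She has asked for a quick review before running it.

Keeping only default S calls is routine, but here it would probably discard most of the correctly sorted cells. Two negative scores automatically give G1. Expect that label for over half, well beyond the quarter that zero-centered scores suggest, even with converted symbols. Her retained cells would mostly be early S, while G2/M calls would be late S.

She should remove the filter and stage provisionally by gate. For finer ordering, she should sequence DNA and RNA from the same E14 cells and select genes tracking the replicated genome fraction, since other systems' markers transfer poorly.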